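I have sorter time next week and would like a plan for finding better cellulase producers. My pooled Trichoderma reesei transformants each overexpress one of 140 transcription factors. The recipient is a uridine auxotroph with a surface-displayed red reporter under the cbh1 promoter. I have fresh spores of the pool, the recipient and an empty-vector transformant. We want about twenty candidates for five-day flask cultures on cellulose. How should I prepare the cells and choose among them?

The standard approach is to sort briefly induced germlings, and its weakness is that it reads cells before they secrete heavily. Libraries that alter glycosylation, protein degradation or metabolism can resemble the parent at that age, probably because those processes are not yet limiting. They call for about three days of induction followed by protoplast sorting. Your inserts encode transcription factors, however, whose effects on a cellulase promoter can already be seen in germlings. Go ahead with the standard sort.

1. Inoculate the pool and both controls separately into medium with 2% lactose and 0.003% sophorose. Shake at 28 °C for about 13 hours.
2. Check under the microscope that the spores have germinated and are still short enough for your nozzle. Strain out clumps, which can block the instrument or register as single bright events.
3. Run the controls first, and then run the pool at the same settings. Compare germlings with similar scatter so that size alone does not decide which look brightest.
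4. Gate on the pool's bright tail beyond the empty-vector control. Deposit single germlings into wells of minimal medium with 2% glucose, collecting spares for wells that fail to grow.
5. Grow them at 28 °C, and transfer them to potato dextrose agar to sporulate.
6. Induce your twenty candidates in flasks and assay endoglucanase around day five. Divide activity by mycelial protein, since leftover cellulose would inflate dry weight.
7. Judge gains against the empty-vector strain, because the auxotrophic recipient may underproduce and flatter every candidate. Include some randomly picked transformants to learn whether sorting improved your odds.

Let the flask results decide which strains you keep, as brightness does not prove secretion. There is no reason here to accept the extra days and cell losses that come with making protoplasts.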